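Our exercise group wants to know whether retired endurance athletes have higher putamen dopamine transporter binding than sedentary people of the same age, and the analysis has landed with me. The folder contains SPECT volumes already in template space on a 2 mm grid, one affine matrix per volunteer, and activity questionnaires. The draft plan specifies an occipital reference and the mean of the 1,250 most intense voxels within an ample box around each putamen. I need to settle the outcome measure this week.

What besides transporter density could move this outcome? Head size could. A person with less intracranial volume has a striatum that is only modestly smaller, the exponent being about 0.4. Once an affine fit makes the heads equal, that person has the larger striatum, and a set number of voxels reaches less of its cooler rim. The ratio comes out too high. This adds scatter at best, and mimics an exercise effect if the groups differ in head size.

So I will write N = round(1250 × DET^0.6) into the plan. Here DET = |det(A[:3,:3])|, with A running from native space to the template in millimeters, and 0.6 is one minus the anatomical exponent. Each side's outcome will be (mean of the N most intense voxels / occipital uptake) − 1.

I must verify that the smallest heads get the highest counts and that the boxes are well above those counts. The approach has little direct support with an occipital reference, so I'll check within each group that the slope against DET becomes shallower.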